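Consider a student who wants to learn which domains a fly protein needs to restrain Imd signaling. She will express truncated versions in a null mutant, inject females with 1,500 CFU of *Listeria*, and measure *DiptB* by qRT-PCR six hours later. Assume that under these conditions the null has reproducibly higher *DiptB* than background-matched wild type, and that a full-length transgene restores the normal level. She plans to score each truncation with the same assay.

**1. When can a Diptericin assay overlook a negative regulator?**

In females six hours after a strong *Listeria* or *Providencia rettgeri* infection, Diptericins miss loss of Pirk or Pickle, while *Attacin D* reveals it. Results differ between labs, so a readout should be checked against a line known to be derepressed.

**2. Does this student need a different transcript?**

She does not. Her null already raises *DiptB* against a matched control, and the full-length transgene reverses the increase. That supplies the check, for her own gene at her own dose and time. The concern is a transcript that fails to respond when a regulator is lost, and hers responds.

**3. How should she score the truncations?**

She should run wild type, the null and the full-length rescue beside them, with unchallenged flies of each genotype, and confirm that the truncated proteins are expressed. She should normalize *DiptB* to a reference gene and express it relative to infected wild type. If a truncation leaves *DiptB* at the null level, she should class the missing region as required. If it restores the wild-type level, she should class that region as dispensable for this repression.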